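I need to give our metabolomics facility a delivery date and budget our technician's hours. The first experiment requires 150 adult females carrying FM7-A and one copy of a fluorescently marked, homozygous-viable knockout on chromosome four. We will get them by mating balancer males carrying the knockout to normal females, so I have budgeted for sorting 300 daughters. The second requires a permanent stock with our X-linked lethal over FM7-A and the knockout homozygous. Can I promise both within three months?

The usual budget treats the X and fourth as assorting independently with equal survival, which fails because FM7-A is an X;4 translocation. Its Bar, Tubby piece is Ts(1). Its rDNA and roughly 25–30 X-tip genes sit on an unmarked fourth, Ts(4). Work through these steps before promising a date.

1. Rewrite each cross with both pieces. Ts(1) males die without Ts(4), Ts(1)/X females can live without it, and flies with normal X chromosomes can carry it unnoticed. Your fathers are Ts(1)/Y; Ts(4)/knockout.

2. Confirm that every parent can exist. Your permanent stock needs balancer males with two knockout fourths, and those males die.

3. Rebalance the lethal over FM7c, then make the knockout homozygous, which removes Ts(4). Add those generations to the schedule. If you must retain FM7-A, the free duplication Dp(1;f)1187 rescues the males by supplying the X tip.

4. Recalculate the sorting. The wanted fraction of daughters is p = tv/(tv + 1 − t), where t is the knockout's share of Ts(1) sperm and v is the relative survival of the resulting daughters. With both at 0.5, you need about 150/p = 450 daughters. The selected females also have only one X tip, which could confound your metabolite comparison, so consider changing balancers here too.

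5. Run a pilot, scoring the sexes separately, and budget for 150 divided by the lower confidence limit of p. The survival value is only approximate and t is unmeasured. Since rDNA mediates X–Y pairing, Ts(4) might segregate away from the Y and make knockout daughters much scarcer.

6. Verify the replacement balancer. Cross balancer females to males homozygous for recessive fourth-chromosome markers, then backcross the balancer daughters. About half the balancer sons should show the markers. With the translocation, essentially none will, although some balancer daughters will.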